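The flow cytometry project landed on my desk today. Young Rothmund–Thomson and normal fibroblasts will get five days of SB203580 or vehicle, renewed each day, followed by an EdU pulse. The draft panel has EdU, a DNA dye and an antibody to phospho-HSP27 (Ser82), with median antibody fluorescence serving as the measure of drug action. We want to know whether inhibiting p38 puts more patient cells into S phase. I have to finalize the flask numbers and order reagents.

I should add an extra vehicle and drug flask for each strain and use them for a total MK2 western. That will be my evidence of inhibition, since MK2 sits immediately below p38. I'll lyse them on the day I fix the flow samples and get good resolution at 45–50 kDa. Vehicle needs to show two bands for the test to count. Losing the slower, activated one while keeping the faster one means the drug worked.

The draft panel alone could mislead me. In Rothmund–Thomson cells, Ser82 can remain phosphorylated during an effective p38 block, presumably through another kinase. A cytometer reads the same site as a blot, so collecting more events won't fix that. Nor would a convincing leftward shift in normal cells establish anything about the patient cells.

I also mustn't gate on phospho-HSP27-low cells as the inhibited population. If MK2 loses its upper band, I'll analyse EdU across all intact single cells and leave the dose alone. Little is known about how widely this occurs, so I'll retain the antibody and check, strain by strain, whether it agrees with the western.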